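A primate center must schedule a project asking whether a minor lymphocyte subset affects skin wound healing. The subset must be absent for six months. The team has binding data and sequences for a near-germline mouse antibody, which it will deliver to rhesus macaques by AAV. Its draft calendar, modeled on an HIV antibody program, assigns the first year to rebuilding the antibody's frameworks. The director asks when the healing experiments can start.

1. Must the schedule include that year?

Probably not. HIV antibodies are often heavily mutated, which correlates with anti-drug responses. Unchanged mouse variable domains can sustain depletion for many months, and rebuilding risks affinity.

2. What should come first?

Pilot those domains on rhesus IgG1-LS with three miR-142 target sites. Give seronegative animals 3 × 10^12 genome copies/kg of intramuscular AAV9 without immunosuppression.

3. What sets the start date?

Start once the pilot confirms six months of depletion, since prior evidence is slim. Reconsider rebuilding if anti-drug responses rise, antibody collapses, and cells return.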